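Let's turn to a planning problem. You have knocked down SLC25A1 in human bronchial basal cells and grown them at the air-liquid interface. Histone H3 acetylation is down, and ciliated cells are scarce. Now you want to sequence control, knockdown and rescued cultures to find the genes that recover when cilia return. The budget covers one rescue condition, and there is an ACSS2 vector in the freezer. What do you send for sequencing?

You need cultures that really recover, so leave that vector frozen. ACSS2 raises total acetyl-CoA, but with acetate it will probably cost these cells even more cilia. Your recovery gene list would describe a worsening defect. Acetate and citrate may feed separate pools, though that remains an inference.

Give back citrate instead. Basal cells barely express its importer, SLC13A5, so introduce that, culture with and without citrate, and confirm that intracellular citrate rises. Expect partial rescue. Score cilia at three weeks, and sequence that condition once it beats the importer alone.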